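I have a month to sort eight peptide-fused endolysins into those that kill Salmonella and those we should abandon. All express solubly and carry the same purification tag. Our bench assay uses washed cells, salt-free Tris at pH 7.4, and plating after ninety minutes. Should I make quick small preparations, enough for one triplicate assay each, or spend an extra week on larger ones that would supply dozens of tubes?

Small preparations would commit me to judging eight different molecules at a single operating point. Different molecules needn't work best in the same place, and any that lie far from my chosen point will look feeble. I remember this from sensors made with aptamers, short DNA strands that bind a target. A good one can give no signal at the screening temperature, probably because its unbound shape has shifted, and respond at another.

My equivalent of that temperature is the bench buffer. Plating would faithfully report that nothing died there, and I could abandon a working enzyme. Leaving out salt doesn't protect me.

In fact, a fusion can show no killing in Tris at pH 7.4, yet kill in HEPES at the same pH, or over several hours in Tris at 8.0. The mechanism is unknown, so I can't assume HEPES suits them all. I'll make the larger preparations and test each in both buffers at 20 mM, adjusted to pH 7.4 and 8.0 at 37°C. Every condition gets a storage-buffer control and counts at 0, 1, 3, 6 and 12 hours before I drop anything.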